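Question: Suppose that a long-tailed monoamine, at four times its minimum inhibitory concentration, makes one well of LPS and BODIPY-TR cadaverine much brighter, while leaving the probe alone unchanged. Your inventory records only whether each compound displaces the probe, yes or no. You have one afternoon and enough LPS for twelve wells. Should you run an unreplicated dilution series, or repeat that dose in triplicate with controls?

Model answer: A soap-like compound is being tested at high concentration, where aggregation can reduce a response. Such amines can lose fluorescence from about twice their inhibitory concentration, probably because the probe is quenched in mixed micelles with LPS.

That may well be happening here. To mislead, however, it must hide a positive result or distort a number that someone will use. Quenching only lowers the signal, this signal is still clearly raised, and the inventory asks for no magnitude. What remains uncertain is whether a single well is reproducible. Repeat the dose in triplicate with controls, and enter "yes" if the increase holds.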